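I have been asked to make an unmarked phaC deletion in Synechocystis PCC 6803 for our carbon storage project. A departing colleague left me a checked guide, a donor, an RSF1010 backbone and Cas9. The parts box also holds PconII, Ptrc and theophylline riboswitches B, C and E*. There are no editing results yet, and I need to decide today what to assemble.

My instinct is to minimize Cas9 so that transformants survive. But I also need enough, once induced, to clear about twenty chromosome copies, and PconII will probably fall short. Riboswitch C won't help, being leaky as well as weak. I'll use Ptrc, keeping its 5′ UTR and constant region, with the tight riboswitch B. The evidence is thin, so against a no-Cas9 control I'll check for plentiful transformants, heavy killing on 0.25 mM theophylline and edited survivors. I'll also include PnrsB driving LVA-tagged MazF, so nickel can rid me of the plasmid.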